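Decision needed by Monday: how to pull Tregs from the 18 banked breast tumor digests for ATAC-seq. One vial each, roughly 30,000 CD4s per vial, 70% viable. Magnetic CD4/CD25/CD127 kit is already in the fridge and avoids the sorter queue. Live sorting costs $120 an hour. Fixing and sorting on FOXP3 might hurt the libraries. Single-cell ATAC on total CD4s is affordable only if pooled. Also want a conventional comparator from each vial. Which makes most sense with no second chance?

I'd sort live, collecting Tregs and conventional cells together. Each vial holds about 21,000 live CD4s, so if 10 to 20% are Tregs, expect perhaps 1,000 to 3,000 after losses, which is workable for low-input ATAC. Allow six to nine sorter hours, or $720 to $1,080. Beads would give poor recovery and purity at this scale, and fixation adds avoidable risk.

- Rehearse through to libraries with 1,000 and 2,000 cells from spare digest or frozen PBMCs before touching the bank.
- Thaw four to six vials per session, balancing study groups. Wash out any DNase thoroughly.
- Gate live CD45+ CD3+ CD4+ singlets. Take CD25 high, CD127 low Tregs and CD25 negative comparators at any CD127 level, leaving a gap. Add CD45RA so both can be restricted to memory cells.
- Collect CD25+ CD127+ cells in a third tube, for their own libraries where numbers allow. In breast tumors they can be Treg-like, so they could blur the comparator, and the kit would discard them.
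- Use a 100 µm nozzle and BSA-coated low-bind tubes, and match cell numbers within pairs.
- Tagment immediately with a low-input Omni-ATAC or Fast-ATAC protocol, minimizing washes and setting PCR cycles by qPCR.

Check the first session's libraries before thawing more. Some activated conventional cells will enter the Treg gate, and the third tube's identity is uncertain, so inspect FOXP3 and IKZF2 accessibility in all three.

Pooled single-cell ATAC is better if heterogeneity is the main question or the rehearsal fails, but it needs genetic demultiplexing, ideally with donor genotypes, and may leave few Tregs per patient.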